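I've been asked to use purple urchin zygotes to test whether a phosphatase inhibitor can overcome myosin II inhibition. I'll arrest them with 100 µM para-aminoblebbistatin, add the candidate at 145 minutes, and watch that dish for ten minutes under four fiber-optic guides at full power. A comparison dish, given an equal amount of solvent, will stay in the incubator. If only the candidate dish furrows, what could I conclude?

A solvent effect is the usual objection, but both dishes get the same amount.

They don't get the same amount of watching, though. When only one arm of an experiment is observed, whatever observation does to the sample gets credited to the treatment. That matters especially when the baseline depends on a drug remaining intact.

My candidate arrives together with ten minutes of glare, while its comparison sits in darkness. An entirely inert compound could appear to rescue cleavage, so I couldn't conclude anything about mine.

Para-aminoblebbistatin is called photostable, yet 5–7 minutes under lamps like these can set arrested embryos furrowing, and even dividing, with no washout. Probably the drug is inactivated; heating remains a possible contributor. So I'll add candidate and solvent under dim light, and keep both dishes under foil at one temperature. At matched times I'll remove 200–300 µL from each, score furrowing and completed division in brief, dim transmitted light, and throw those samples away. I'll count it as rescue only if the candidate produces extra furrows in embryos that have stayed dark.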